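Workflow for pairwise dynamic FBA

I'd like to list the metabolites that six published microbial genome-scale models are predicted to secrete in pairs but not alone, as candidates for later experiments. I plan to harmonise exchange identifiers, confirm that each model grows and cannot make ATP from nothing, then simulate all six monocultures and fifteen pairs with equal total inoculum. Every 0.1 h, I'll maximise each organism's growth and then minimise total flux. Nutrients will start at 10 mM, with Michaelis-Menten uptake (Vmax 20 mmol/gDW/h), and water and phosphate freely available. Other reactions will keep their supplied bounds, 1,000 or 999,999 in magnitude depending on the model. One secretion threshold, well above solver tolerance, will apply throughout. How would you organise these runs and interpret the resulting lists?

The natural reading is that a metabolite above threshold in a pair, but in neither member's monoculture, is a candidate for interaction-dependent secretion.

The mismatched default bounds could distort this if fluxes reached them. With uptake capped at 20 mmol/gDW/h, however, fluxes should run to roughly tens or low hundreds, well short of 1,000, and flux minimisation removes the pointless loops that would otherwise hit the limits. Each model also keeps the same bounds alone and paired. The supplied values can stay.

The natural reading therefore holds. Run the six monocultures first, then the fifteen pairs with the same medium, duration and solver settings, saving biomass, concentrations and each organism's exchange fluxes at every step. For each pair, list the metabolites whose net production crosses the threshold, and subtract those found in either monoculture. Record the producer, onset time and peak concentration, and use the exchange fluxes to distinguish cross-feeding from shifts caused by nutrient depletion. Treat the lists as predictions for this medium, and test the largest, most sustained products first.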